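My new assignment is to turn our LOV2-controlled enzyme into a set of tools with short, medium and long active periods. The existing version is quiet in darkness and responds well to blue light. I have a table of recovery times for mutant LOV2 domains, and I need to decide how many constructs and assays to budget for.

Three constructs probably won't yield three tools. Mutations that shift recovery either way often break a fusion's switch, so I should budget for spares and anticipate more activity in darkness. My first assay will compare every candidate with the parent, illuminated and unilluminated, under otherwise identical conditions. Anything leaky or dead gets dropped. Then I will time deactivation in the surviving enzymes, whose lifetimes may be much closer together than the table implies. Experience elsewhere is mixed, which is why I need these measurements before promising a set.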